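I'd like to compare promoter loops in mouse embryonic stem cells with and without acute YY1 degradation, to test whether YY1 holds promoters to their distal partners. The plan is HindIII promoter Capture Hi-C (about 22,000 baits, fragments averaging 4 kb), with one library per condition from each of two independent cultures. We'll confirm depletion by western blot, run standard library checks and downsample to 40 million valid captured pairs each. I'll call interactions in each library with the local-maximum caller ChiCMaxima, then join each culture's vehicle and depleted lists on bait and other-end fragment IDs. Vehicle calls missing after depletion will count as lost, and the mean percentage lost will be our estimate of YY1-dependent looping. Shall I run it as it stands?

I want the fraction of promoter contacts that depend on YY1, so I need to know what else could remove a call. The western covers failed depletion, while library checks and downsampling cover gross differences in quality and depth.

Equal depth doesn't make calls reproducible, though. Forty million pairs over 22,000 baits gives about 1,800 per bait. There are some 500 fragments within a megabase either side, so the average is under four reads per fragment, with fewer at distal positions. Even a contact expected to give ten reads has about 30% counting noise.

What will a local-maximum caller do with that? Smoothing helps, but weak peaks will still cross the threshold by chance, and the summit of an unchanged peak can move to a neighbouring fragment. An exact join on fragment IDs scores both as losses. I'd therefore expect a substantial percentage lost between two vehicle libraries, possibly more than YY1 itself contributes, though labs report mixed results on how well replicate calls match. Averaging two cultures won't remove this, because both comparisons are biased upwards.

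Could I allow a few fragments of tolerance? That rescues shifted summits but leaves the threshold dropouts. Subtracting the vehicle-to-vehicle loss would be informative, but a strong loop that halves and keeps its call would still count as unaffected. I need to compare the read counts themselves, which these same libraries provide.

So I wouldn't run the analysis as it stands. I'll keep the libraries, merge nearby calls from all four into one set of contact windows, and test normalised counts for a depletion effect in a model paired by culture. I'll compare the two vehicle libraries over those windows to show background variation. Then I'll report effect sizes and the fraction of contacts detectably weakened, recognising that two cultures will probably miss modest changes.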